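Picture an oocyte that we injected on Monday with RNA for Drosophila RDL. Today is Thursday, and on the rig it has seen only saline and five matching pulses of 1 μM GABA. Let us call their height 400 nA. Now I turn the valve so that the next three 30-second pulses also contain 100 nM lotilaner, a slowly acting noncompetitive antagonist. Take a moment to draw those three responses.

If your first peak is 400 nA or smaller, redraw it. An allosteric antagonist can potentiate on first contact, which slowness alone would never predict. Multiply control by about 1.3, giving roughly 520 nA, and let the trace sag to just above the control trace. Draw the next two near 70%, or 280 nA. Fipronil, by contrast, would shrink even the first response. The mechanism is unsettled and the evidence covers only these conditions, so elsewhere, check by examining an unexposed cell's first pulse separately.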